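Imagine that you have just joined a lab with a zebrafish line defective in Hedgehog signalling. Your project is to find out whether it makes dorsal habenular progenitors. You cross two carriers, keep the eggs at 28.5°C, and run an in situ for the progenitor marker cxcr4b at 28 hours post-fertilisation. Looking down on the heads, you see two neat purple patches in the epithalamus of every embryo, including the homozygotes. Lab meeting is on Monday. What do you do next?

Stain again at about 36 hours, and score the habenulae separately from the pineal. That change of age matters more than anything else I'll tell you today.

You see, cxcr4b also marks the pineal's projection neurons, and at 28 hours they sit in two groups astride the midline. Even a wild type has only a few positive habenular cells by then, on the left, and often none. Your mutant could lack the progenitors entirely and still give you that lovely picture. So on Monday, say that the staining is probably pineal and that the habenular question is open.

For the repeat, use a fluorescent in situ, add HuC/D antibody and a nuclear stain, and take confocal sections from above. Draw around the pineal, and then judge the left and right habenulae one at a time. Go by anatomy, because HuC/D lights up neurons in all three. Before you believe a blank, make sure that essentially all siblings of the same stage are positive. The timing comes from small samples, and slow embryos will need longer.

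Next, confirm at 48 hours with brn3a, which marks habenular neurons that have stopped dividing. Don't count the tectum next door. If both markers are gone, you have evidence for an early progenitor defect. If only brn3a drops, look later in development.

What if the signal is just faint? Use the nuclei to tell a shrunken territory from weaker expression, and inspect pax6a, neurog1 and neurod4 right there, because their staining elsewhere will swamp a local loss.

Finally, check retinal cxcr4b, tectal brn3a and pineal HuC/D. If they remain, bad staining or a wholesale failure to make neurons is unlikely, though not every mutant spares the pineal. You will still need other stages and assays to tell whether missing cells were unspecified, late or dead, and none of this tests the ventral habenula.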